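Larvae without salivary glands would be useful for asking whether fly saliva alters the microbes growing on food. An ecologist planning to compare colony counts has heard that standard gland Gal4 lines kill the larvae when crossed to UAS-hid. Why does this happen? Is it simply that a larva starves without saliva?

Switch to the third-chromosome, GawB-derived hsp70-Gal4, and give no heat shock. With UAS-hid, it yields larvae that lack detectable glands yet can pupariate, so gland loss need not mean starvation. AB1-, C147-, T155- and 34B-Gal4 leave no survivors. Damage to other vital tissues is the likeliest reason, though faster or fuller gland destruction could also explain it. Rear at 25°C on fresh yeast paste, checking specificity with a reporter alone, and gland loss and survival with hid plus reporter. Begin the colony counts once the cross passes those checks on the experimental food too.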